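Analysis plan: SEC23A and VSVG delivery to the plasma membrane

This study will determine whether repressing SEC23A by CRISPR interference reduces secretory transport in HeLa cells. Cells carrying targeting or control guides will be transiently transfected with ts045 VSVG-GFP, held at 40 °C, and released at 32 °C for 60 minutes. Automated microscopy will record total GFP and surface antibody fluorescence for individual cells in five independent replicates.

The primary outcome will be inhibition among high expressers. SEC23B probably sustains export at modest loads, so pooling cells or imposing an upper expression limit could conceal a real defect.

All healthy GFP-positive cells will be eligible, however bright and whether or not they show surface staining. Exposures will avoid saturation, and the antibody will be titrated. Transport will be surface divided by total fluorescence after background subtraction.

The 40th and 80th percentiles of control GFP will define low, medium and high classes for both conditions within each replicate. We will seek at least 100 cells per class, condition and replicate, imaging extra fields as needed.

Each class will be reported separately as 100 × (1 − R), where R is median knockdown transport over median control transport. Across replicates, we will test log R against zero, and assess load dependence using log R(high) − log R(low).

Because no cutoff is established, we will vary the boundaries, plot transport against expression, and verify comparable expression within classes. Conclusions will not extend to endogenous cargo.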